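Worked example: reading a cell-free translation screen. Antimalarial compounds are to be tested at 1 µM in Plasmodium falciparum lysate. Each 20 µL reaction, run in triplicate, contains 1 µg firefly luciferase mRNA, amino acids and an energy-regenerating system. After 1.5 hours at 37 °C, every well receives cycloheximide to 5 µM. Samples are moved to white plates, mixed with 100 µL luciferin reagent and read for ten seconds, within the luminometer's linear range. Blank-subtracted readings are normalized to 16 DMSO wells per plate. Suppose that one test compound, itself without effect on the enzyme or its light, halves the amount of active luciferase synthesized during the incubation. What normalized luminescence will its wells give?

Its wells will give a normalized luminescence of about 0.5, or 50% of the DMSO control.

With excess substrate and a reading within the linear range, light output is proportional to the amount of active luciferase. The compound halves that amount and leaves the light reaction alone, so the blank-subtracted signal halves too.

Could the cycloheximide added at the end dim the signal and exaggerate the inhibition? It stops elongation by binding the large ribosomal subunit, and finished luciferase needs no ribosomes to emit light. The reagent also dilutes it about sixfold, to roughly 0.8 µM. More decisively, the test and DMSO wells receive the same concentration, so any fractional dimming would cancel. Even if it cut light output by 20%, the ratio would be (0.5 × 0.8)/(1 × 0.8), which is still 0.5.

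The stop simply keeps synthesis from continuing while plates wait to be read. The triplicates should therefore scatter around 0.5, correctly reporting 50% inhibition.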